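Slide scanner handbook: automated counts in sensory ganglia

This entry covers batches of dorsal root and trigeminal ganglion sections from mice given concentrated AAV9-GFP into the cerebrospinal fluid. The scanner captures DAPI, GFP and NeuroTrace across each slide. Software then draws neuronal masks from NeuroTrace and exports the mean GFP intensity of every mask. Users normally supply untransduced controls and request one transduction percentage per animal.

An unreviewed export can understate transduction and conceal injury. Very bright neurons sometimes lose NeuroTrace staining and receive no mask, while neurons replaced by satellite cells vanish from the count.

1. Check the masks blind with GFP hidden, keeping neurons with visible nuclei (N), so that brightness cannot influence selection.
2. Display the masks over unsaturated GFP and add unmasked, nucleated cells of neuronal size and shape, because the software never searched that channel. Log uncertain objects separately.
3. Flag and exclude knots of small nuclei, since they may mark dead neurons.
4. Use one cutoff from matched untransduced tissue, so that original positives (P) and added positives (A) meet the same standard.
5. Export both 100 × P/N and 100 × (P + A)/(N + A) per animal, because the correction remains unvalidated.
6. Grade adjacent hematoxylin and eosin slides blind for excess mononuclear cells and nodules, because lesions mean the percentage covers only surviving neurons.
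7. Accept the automatic count if additions are negligible and the tissue is healthy, since there is then little to correct.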